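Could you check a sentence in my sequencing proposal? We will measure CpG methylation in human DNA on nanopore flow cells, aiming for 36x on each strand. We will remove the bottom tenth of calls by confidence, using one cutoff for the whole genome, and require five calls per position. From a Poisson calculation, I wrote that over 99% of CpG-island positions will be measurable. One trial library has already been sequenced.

Low-confidence calls pile up at particular positions, which can lose nearly every read despite good depth. Your Poisson calculation spreads them evenly. Budget instead for filtering to cost about 10% of island positions, apparently mostly unmethylated ones, so the survivors may overstate methylation.

That allowance rests on limited evidence, so measure it in your trial library. Count island positions that have five or more calls before filtering and fewer than five after, then divide by all island positions. Repeat for promoters and GC-content bins. Quote those fractions, listing ordinary low coverage separately.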